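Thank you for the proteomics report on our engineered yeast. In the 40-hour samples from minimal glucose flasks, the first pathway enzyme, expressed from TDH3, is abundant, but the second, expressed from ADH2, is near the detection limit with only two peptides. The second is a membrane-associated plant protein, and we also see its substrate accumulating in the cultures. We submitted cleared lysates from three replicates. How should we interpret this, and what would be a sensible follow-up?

The second enzyme is probably limiting, given the substrate buildup, although cleared lysates can understate its abundance. I would consider these causes in order:

1. ADH2 is strong in ethanol-grown cells but often stays weak after glucose runs out in minimal medium. Compare with YPD, if selection allows, or switch to SSA1 or HXT7, which rise across the diauxic shift. SSA1 peaks later, suiting 40 hours, but stress can make it leaky, so compare growth and titer. Use TEF1 if early expression is harmless.
2. The protein may have pelleted during clearing. Submit whole-cell SDS extracts, since membrane proteins also tend to yield fewer peptides.
3. It may be misfolded and degraded. Try 20 to 25 °C and remove any plastid transit peptide.

Start with RT-qPCR and a tagged-protein Western on whole cells, pellet and supernatant at 24 and 40 hours, warming samples to 37 °C because boiling can aggregate membrane proteins. Low transcript implicates the promoter, while good transcript without protein suggests translation or stability. If protein is plentiful, check cofactors, particularly a reductase partner for a P450.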